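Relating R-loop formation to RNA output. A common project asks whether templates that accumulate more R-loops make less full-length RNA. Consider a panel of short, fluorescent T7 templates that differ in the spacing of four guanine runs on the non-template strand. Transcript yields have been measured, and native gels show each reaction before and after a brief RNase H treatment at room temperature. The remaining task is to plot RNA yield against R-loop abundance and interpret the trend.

The trend depends above all on how abundance is measured. It is tempting to count only what RNase H removes, but an R-loop whose displaced strand holds a stable G-quadruplex (G4) can partly escape digestion. Escape tends to rise as G4 loops shorten. The error therefore changes across the panel and could flatten or even reverse the relationship.

Use the untreated reaction for the horizontal axis:

R-loop % = 100 × (faster band + slower band) / total DNA signal in that lane.

The faster species contains a DNA G4, and the slower a DNA:RNA hybrid G4. Obtain trustworthy values in four stages.

First, prepare identity controls. Transcription with 1 mM ITP and 4 mM GMP replacing GTP should yield neither species. Using 7-deaza-GTP and GMP should leave just the faster. For a G4-only marker, cool template from 95 °C at 1 °C per minute in 100 mM KCl with 40% PEG-200. It should migrate slightly behind duplex and, once transcribed, yield mostly the faster R-loop.

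Second, measure resistance separately. Halt a 20 µL reaction with about 1 µM competitor promoter DNA and incubate with 2.5 U RNase H for 5 minutes at 25 °C. Resistance is the faster band's lane share afterwards divided by its share beforehand.

Third, quench all samples, unheated, with about 10 mM EDTA and 0.08% SDS. Omitting SDS lets polymerase drag some faster species upward. Separate them beside untranscribed DNA on 10% native polyacrylamide for about an hour at 4 °C, and image by direct dye excitation.

Finally, plot RNA yield against the total and each species at matched transcription times, since their proportions drift. Leave out bands that persist with ITP or match the marker, pending evidence such as labelled RNA.

Band assignments remain indirect, and laboratories have reached differing conclusions about resistance. Warmer, longer digestion can erase it, so no fixed correction applies. Examine your own enzyme and templates with time courses at 25 and 37 °C, including the marker.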